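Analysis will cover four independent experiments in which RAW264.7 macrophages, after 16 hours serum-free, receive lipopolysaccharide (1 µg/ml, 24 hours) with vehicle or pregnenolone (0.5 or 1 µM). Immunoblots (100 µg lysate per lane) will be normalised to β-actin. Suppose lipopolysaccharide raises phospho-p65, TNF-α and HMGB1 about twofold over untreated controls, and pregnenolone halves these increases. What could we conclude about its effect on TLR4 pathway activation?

We could conclude that pregnenolone partly dampens the response downstream of TLR4, from about twofold to 1.5-fold over baseline, provided this is consistent across the four experiments. Phospho-p65 reports NF-κB activation and TNF-α reports its output, so their agreement supports that reading. Lysate HMGB1 is weaker evidence because it also depends on release.

At 100 µg per lane, β-actin may saturate and conceal loading differences. However, random loading errors are unlikely to lower only the pregnenolone lanes by a quarter in four separate experiments, so this mainly limits the precision of the estimate. All three markers lie downstream of the receptor, leaving the step at which pregnenolone acts unidentified.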